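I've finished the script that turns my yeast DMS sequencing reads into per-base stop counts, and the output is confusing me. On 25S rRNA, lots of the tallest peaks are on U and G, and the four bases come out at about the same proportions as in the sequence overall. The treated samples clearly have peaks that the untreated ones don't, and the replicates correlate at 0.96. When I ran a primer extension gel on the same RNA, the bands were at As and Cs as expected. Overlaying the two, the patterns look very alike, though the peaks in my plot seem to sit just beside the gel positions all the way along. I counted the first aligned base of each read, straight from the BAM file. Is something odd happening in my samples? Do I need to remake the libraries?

Your samples look fine, and you don't need new libraries. This is almost certainly an off-by-one error in the counting. Reverse transcriptase stops just before the methylated base, so the first aligned base is its 3′ neighbour in the RNA. That neighbour can be anything, which explains the base proportions. Move each count one nucleotide toward the RNA's 5′ end.

- For reads aligned forward to a 25S reference, the modified base is at POS minus one.
- For minus-strand genes, which include the rDNA in the standard yeast genome, use the rightmost aligned position plus one and complement the base. Mapping to a single 25S sequence is simpler.
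- SAM text is 1-based, whereas pysam is 0-based, so check that you aren't introducing a second shift.
- With paired reads, count only the mate that marks the stop, usually read 1.

To confirm, subtract the untreated signal and plot the fraction falling on A and C for shifts from minus three to plus three. You should see a clear maximum at minus one, with the peaks now matching your gel. If another shift wins, check your coordinates and adapter or UMI trimming. If the maximum is blurred, look at soft clipping, since reverse transcriptase can add untemplated bases at that end.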